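An early lead can vanish before it is measured if the leader stops and the follower continues. On a cut Arabidopsis stem, one bud may strongly suppress another. In some lines, the winning branch then stops for unknown reasons and the loser catches up. Their similar final lengths falsely suggest that they hardly competed.

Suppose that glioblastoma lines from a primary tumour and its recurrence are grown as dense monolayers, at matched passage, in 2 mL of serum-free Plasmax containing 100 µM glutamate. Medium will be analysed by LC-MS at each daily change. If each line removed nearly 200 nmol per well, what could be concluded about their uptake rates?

A final total is being used to reconstruct a history, but processes that reach the same limit look alike however fast they got there.

| Stem | Cultures |
|---|---|
| Two buds elongate | Two lines consume glutamate |
| The leader stops | The faster line runs out |
| Final lengths match | Daily totals match |

Unlike the buds, the lines have an obvious reason to stop, since 200 nmol is everything in the well. Calling their rates equal could bury a large difference.

Only a lower bound follows, about 8 nmol per hour per well. Such monolayers can consume their glutamate in about 3 hours and spend 21 nearly without, so the true rate could be eight times that or more. This isn't seen everywhere. Check by sampling at 0, 0.5, 1, 2, 3, 6 and 24 hours, and compare the early linear declines after correcting for cell-free changes and protein.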